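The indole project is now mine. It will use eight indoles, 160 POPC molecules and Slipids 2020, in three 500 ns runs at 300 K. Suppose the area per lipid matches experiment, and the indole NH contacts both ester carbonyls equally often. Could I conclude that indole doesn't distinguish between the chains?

I would be vouching for local geometry with a bulk property, right beside a refitted part of the model. Such refits can shift neighboring groups without altering how much room a molecule occupies. Here glycerol was refitted and the carbonyls are its neighbors, so equal contacts might only mean that the model presents them at equal heights. I could miss a real preference.

So no, not yet. This update levels POPC's esters, splits the sn-1 C2 and C3 hydrogens and about quadruples that chain's order error, probably through the backbone change, while preserving the area. Its effect on indole is unknown.

I'll run bare bilayers with both releases, checking upper-chain order against NMR, hydrogen splitting above 0.02, and whether sn-1 lies deeper beyond block-averaged uncertainty, as expected structurally. That should favor the original. Then I'll run indole with both, and claim indifference only if it survives in the bilayer with staggered esters.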